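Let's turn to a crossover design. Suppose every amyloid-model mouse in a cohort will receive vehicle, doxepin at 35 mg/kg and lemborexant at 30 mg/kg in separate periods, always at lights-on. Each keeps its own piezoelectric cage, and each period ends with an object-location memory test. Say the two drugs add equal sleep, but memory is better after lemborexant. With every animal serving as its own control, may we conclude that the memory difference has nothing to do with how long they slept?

We may not. A crossover cancels errors that stay constant for a mouse or its cage. An error that changes with the drug survives the subtraction. Piezo scoring infers sleep from movement and breathing, and in these mice it overstates sleep more under high-dose doxepin than under lemborexant, especially in the dark phase. The classifier may be mistaking quiet wakefulness for sleep, although treatment order or recording conditions could contribute. Whatever the reason, one mouse can give the same reading twice while sleeping different amounts.

So we check with EEG/EMG, which costs us surgery and manual scoring.

First, implant a subset and give them 5 days to recover.

Second, record them under vehicle and each drug for 3 days each, at the doses and dosing time of the memory experiment. Balance the order. Allow enough washout to clear each drug, with 3 days as a starting point. Keep the piezo running so that both instruments describe the same hours.

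Third, score every 10-second epoch as wake, NREM or REM. Summarize by hour and by light and dark phase, since a daily total hides when the instruments disagree.

Fourth, calculate the bias for each animal, treatment and phase. It is piezo sleep minus EEG sleep, where EEG sleep is NREM plus REM.

Fifth comes the step that decides the matter. Take each mouse's EEG sleep under lemborexant minus its EEG sleep under doxepin, and put a confidence interval around the mean. That interval must exclude differences that are substantial relative to the gain over vehicle. A nonsignificant test is not enough, because noisy data will give you one easily.

Finally, act on the interval. If the drugs differ substantially, first try adjusting doses by EEG, then recheck sleep and memory. If the estimate is imprecise, add animals or call the match unconfirmed. Until it is confirmed, report "piezo-estimated sleep" and keep duration as a possible reason for the better memory.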